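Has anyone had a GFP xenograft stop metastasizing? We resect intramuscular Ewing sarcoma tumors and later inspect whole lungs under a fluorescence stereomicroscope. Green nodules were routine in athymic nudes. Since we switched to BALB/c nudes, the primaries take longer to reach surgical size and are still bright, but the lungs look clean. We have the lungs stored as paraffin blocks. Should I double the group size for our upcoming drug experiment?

Section those blocks first. Your microscope, like a luminescence camera, detects only deposits above a certain size. A different nude strain can leave metastases much smaller without evidently reducing how many mice have them. If all fall below your threshold, doubling the groups just doubles the blank images.

Take about ten untreated lungs and examine evenly spaced hematoxylin and eosin levels. Confirm suspicious clusters with a human tumor marker, and cut extra levels from negatives. Record incidence, focus count and diameter separately. The fraction of positive lungs that had looked green is your microscope's sensitivity. This check matters because the evidence is sparse, varies among labs, and concerns luciferase rather than GFP.

If you find micrometastases, score and power the drug experiment on sections. With control incidence a, treated incidence b and average m, use:

n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)².

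Thus 50% against 25% needs 58 evaluable animals per group for 80% power at two-sided 5% significance. If you need the fluorescence readout, return to athymic nudes.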